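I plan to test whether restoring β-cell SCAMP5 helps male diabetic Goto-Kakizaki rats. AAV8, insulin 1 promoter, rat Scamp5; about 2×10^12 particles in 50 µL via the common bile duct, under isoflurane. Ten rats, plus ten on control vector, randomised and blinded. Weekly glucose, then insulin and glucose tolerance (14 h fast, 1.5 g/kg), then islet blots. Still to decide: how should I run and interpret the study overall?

Ductal AAV8 also reaches acinar cells and liver, so could SCAMP5 made there shift glucose? That would require substantial expression, and the insulin 1 promoter is largely silent in both. Little vector should reach the brain by this route. Crediting β-cells is therefore reasonable.

Run as planned, randomising by baseline glucose and weight, and allow roughly four weeks for expression before tolerance testing. Use the rat as the unit, analyse weekly glucose as repeated measures, and make glucose area under the curve the primary outcome. Raised islet SCAMP5 with better tolerance and greater insulin release would support a β-cell benefit. A null result is informative only if the blots confirm restoration.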